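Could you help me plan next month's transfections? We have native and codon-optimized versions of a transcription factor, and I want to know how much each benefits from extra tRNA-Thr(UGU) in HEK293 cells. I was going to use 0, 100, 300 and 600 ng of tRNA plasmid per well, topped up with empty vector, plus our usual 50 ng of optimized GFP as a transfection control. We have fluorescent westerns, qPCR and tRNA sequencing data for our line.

The change that matters most is to treat GFP as a third test gene. Expect this tRNA to increase it, even though its threonine codons nearly all end in C and supposedly belong to another tRNA. Optimization does not spare a gene from the shortage of threonine tRNAs in HEK293. If you divide by GFP, a construct that gains as much as GFP will appear unaffected, and one that gains less will appear inhibited.

Before transfecting, use your sequencing data to rank the tRNAs, as gene counts are unreliable for this. Tally ACA, ACC, ACG and ACU in all three transcripts, and assume that any could respond.

At the bench, keep your doses and run a series for each version. Add a series with GFP and tRNA only, since the transcription factor could influence the reporter. Test unrelated tRNAs for specificity, each in its own wells so that tRNA genes do not compete. Stain every membrane for total protein.

For the analysis, calculate (band/total protein at a given dose) ÷ (band/total protein at 0 ng), separately for the native protein, the optimized protein and GFP. A housekeeping band will also do once you have shown that it tracks the stain. Return to GFP normalization only if GFP is unchanged throughout. Because the stain says nothing about DNA delivery, average transfections done on different days, and check plasmid uptake if one condition seems consistently different.

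For interpretation, ask how much each version rises, since the optimized one may not be a negative control. Quantify the factor and GFP mRNAs against an endogenous transcript, then work out protein per mRNA. Protein can increase with or without extra message. Polysome gradients would strengthen a claim about translation.

Please don't assume that every scarce tRNA behaves this way. The evidence is confined to this one in HEK293, so repeat the GFP-only series whenever you change tRNA or cells.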